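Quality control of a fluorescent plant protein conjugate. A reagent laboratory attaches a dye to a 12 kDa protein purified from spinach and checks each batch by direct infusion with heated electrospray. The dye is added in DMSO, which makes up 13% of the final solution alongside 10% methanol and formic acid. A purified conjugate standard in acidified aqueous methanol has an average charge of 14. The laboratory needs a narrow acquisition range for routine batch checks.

Define the range using standard made up in 13% DMSO. Slow evaporation does not ensure that this solvent adds charge, and at such levels even an acid-unfolded protein may lose about two charges, carrying its best peaks to higher m/z. Multiplying 14 by 0.85–0.9 gives a provisional centre near 12+. Because the effect is not universal, check it with a wide scan under routine source conditions. Then bracket the neighbouring states with the most total signal, calculating their positions as M/z + 1.007, with M the conjugate's average mass.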